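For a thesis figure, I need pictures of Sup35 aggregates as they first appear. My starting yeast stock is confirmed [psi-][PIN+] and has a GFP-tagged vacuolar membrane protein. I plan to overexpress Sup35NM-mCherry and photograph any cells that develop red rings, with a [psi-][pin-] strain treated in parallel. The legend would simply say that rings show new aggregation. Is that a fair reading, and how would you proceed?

Dismissing these rings because of the tag would throw away valid evidence. The trouble with Sup35NM-mCherry arises when it is overexpressed to find out whether cells already carry [PSI+]. Established [PSI+] cells usually look diffuse with it, so a negative of that kind needs retesting with Sup35NM-GFP beside a known positive.

Your stock is already known to be [psi-][PIN+], and your claim rests on structures that appear in it. In such cells the mCherry fusion forms visible rings and induces [PSI+]. Reading those rings as new aggregation is correct, and you are not inferring anyone's prion status from an even glow.

Grow and induce the two strains together, and image them with the same settings. Look for rings in the [PIN+] culture, and expect the [pin-] culture to remain diffuse. Show a representative field from each, with the green channel marking the vacuoles, and give the starting prion states and induction conditions in the legend. Keep the mCherry construct and make the figure as planned.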